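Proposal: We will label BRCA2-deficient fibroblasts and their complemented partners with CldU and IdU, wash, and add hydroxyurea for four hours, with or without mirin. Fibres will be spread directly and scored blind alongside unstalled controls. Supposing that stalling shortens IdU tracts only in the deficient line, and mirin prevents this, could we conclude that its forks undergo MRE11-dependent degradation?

Review: Slower synthesis in the mutant could also give short tracts, but the unstalled controls account for that.

I also considered whether stained length faithfully reports loss, since a structure marked on two components stays visible while either remains. For this to conceal degradation, one nascent strand must outlast the other. That seems to happen under RAD52 inhibition, where tracts look intact until S1 nuclease digests the remaining strand.

Your cells lack BRCA2, however, and in that background both nascent strands are lost. The label disappears with them, so ordinary fibres shorten and S1 is unnecessary. Spread directly as proposed, compare each line with its unstalled control, and read mirin-sensitive shortening as evidence of MRE11-dependent degradation.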